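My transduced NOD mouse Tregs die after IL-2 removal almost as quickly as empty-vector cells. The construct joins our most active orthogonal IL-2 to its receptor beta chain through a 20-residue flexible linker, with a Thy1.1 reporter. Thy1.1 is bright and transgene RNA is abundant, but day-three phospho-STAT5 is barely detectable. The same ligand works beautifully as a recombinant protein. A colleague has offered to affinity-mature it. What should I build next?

Build weaker versions first. An excellent soluble ligand can sit near baseline when fused to its receptor, while an attenuated one supports growth. Premature engagement and degradation might explain this. That mechanism is unproven and the evidence covers very few variants, so keep your current construct for comparison.

1. Include selective ligands up to roughly a hundredfold less potent. Give each several CD25-derived and glycine-serine linkers, using 15–26 residues for a gap near 41 Å.
2. Without cytokine, measure phospho-STAT5 at 15–18 hours after transduction and on day three. Include starved controls, fed controls and Thy1.1-negative neighbors.
3. Select on the Thy1.1-positive fraction at withdrawal day five divided by day one, supported by Bcl-2 and dye dilution.
4. Examine your failed construct alongside. An early peak with Socs2 and Cish induction points toward feedback, whereas neither appearing points upstream. Stain surface and total fusion, since bright Thy1.1 does not establish receptor abundance.
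5. Confirm native gamma-chain cytokine responses, and confine the winner to Tregs, because it could strengthen autoreactive conventional cells.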